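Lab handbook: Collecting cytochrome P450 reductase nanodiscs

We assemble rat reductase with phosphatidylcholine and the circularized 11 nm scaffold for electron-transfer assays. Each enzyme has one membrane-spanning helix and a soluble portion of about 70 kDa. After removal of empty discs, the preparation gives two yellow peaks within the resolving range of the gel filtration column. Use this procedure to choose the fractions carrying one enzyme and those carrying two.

1. Consider what a second copy displaces. Doubly occupied discs can run late when a wide protein replaces much of the lipid inside a fixed belt while adding little outside it. This enzyme's single helix replaces only a few lipids, and its soluble portion adds considerable bulk.

2. Assign two enzymes to the earlier peak and one to the later peak, as usual, because the second enzyme enlarges the particle.

3. Pool the peaks separately and run the routine calibrated gel. Each disc has two scaffolds, so doubling the enzyme-to-scaffold molar ratio gives its occupancy.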